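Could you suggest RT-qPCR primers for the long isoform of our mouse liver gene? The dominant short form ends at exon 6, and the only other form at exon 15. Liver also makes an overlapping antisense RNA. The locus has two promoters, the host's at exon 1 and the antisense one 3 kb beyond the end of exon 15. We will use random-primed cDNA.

Letting distal exons stand for an isoform works only if nothing else shares them. A Listeria typing PCR, for instance, overcounts one serotype because other strains can give its bands.

Antisense promoters can create such a double. One inside a gene may also drive a sense RNA that splices onto the remaining exons, inflating the apparent long isoform. That requires host exons downstream of the promoter, however, and yours sits past the last one. Anything it fired in the sense direction would travel away from the gene.

Use an ordinary distal pair, with one primer across the exon 13–14 junction. Check efficiency on a dilution series, and read the signal as the long isoform.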